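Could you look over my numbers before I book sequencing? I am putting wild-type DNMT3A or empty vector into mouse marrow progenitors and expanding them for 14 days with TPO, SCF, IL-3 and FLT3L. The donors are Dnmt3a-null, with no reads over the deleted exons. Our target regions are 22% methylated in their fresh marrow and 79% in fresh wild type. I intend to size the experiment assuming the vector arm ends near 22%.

Go ahead with about 22% as your expected control. Empty-vector cells climb during cytokine expansion when they retain functional DNMT3A, as R878H/+ and Dnmt3b-null progenitors do, and that shrinks the rescue available to measure. Your donors have a confirmed deletion of that enzyme, so their baseline should barely shift. Run an ordinary power calculation for the smallest gain you care about within the 57-point gap, with no extra replicates for drift. Harvest both arms together, score your existing regions, and compare the DNMT3A arm with the vector arm as usual.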